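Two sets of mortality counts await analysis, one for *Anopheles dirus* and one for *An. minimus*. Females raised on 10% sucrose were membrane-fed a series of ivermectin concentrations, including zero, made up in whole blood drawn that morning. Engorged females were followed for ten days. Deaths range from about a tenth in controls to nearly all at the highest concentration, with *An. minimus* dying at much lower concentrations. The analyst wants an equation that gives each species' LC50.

Reading the LC50 at 50% raw mortality would wrongly credit the drug with natural deaths. The right equation follows from the two ways a female can die.

1. A fraction b dies regardless of treatment, leaving 1 − b.
2. If the log-odds of drug-induced death rise linearly with log concentration C, with slope h, the drug kills a fraction C^h / (LC50^h + C^h) of the remainder.
3. Adding these gives mortality = b + (1 − b) × C^h / (LC50^h + C^h).

Nothing in b captures a change in drug potency, so the LC50 belongs to the meal and diet used. That matters when plasma substitutes for blood, because plasma is less lethal to *An. dirus* and more lethal to *An. minimus*. It also matters when extended vitamin feeding inflates the *An. dirus* value.

These females drank fresh whole blood after a sucrose diet, so neither cause is present. Fit b, h and LC50 for each species by binomial maximum likelihood, and report the estimates with confidence intervals, without further adjustment.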